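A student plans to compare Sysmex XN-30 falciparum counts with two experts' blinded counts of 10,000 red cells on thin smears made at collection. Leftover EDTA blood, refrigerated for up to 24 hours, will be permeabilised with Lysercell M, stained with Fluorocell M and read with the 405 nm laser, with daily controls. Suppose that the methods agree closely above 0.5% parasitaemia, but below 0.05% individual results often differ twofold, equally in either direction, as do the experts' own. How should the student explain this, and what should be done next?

I'll start with how many parasites each method actually sees. Among 10,000 red cells, 0.5% parasitaemia means 50 infected cells, with a Poisson error of about 14%. At 0.05% there are only five, with an error of about 45%, and at 0.02% there are two, with about 70%. Two flawless readers examining different fields could easily count three and six. Assuming roughly 4.5 million red cells per microlitre, the smear count covers only about 0.002 µL, while 0.05% is about 2,250 parasites per microlitre. Even if the analyser examined only a tenth of a microlitre, it would see over 200, for an error near 7%.

Could the wait in the refrigerator matter, given that the smears are made fresh? Infected cells might lyse or stain differently, but explaining a twofold gap would require losing about half of them. Cold largely halts parasite development, and red cells and parasite DNA should mostly survive a day. Such losses would also pull the analyser consistently low and show up above 0.5%. Storage cannot explain why the experts disagree on fresh smears, either.

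I also consider background particles being counted as parasites, which would matter most at low density. It would take hundreds to thousands per microlitre to double these counts, and would push the analyser consistently high, so the symmetric scatter argues against it.

I would explain the result as sampling noise in the microscopy reference, which runs out of infected cells to count. It neither shows that the analyser is imprecise at low density nor proves it accurate there. The student should check the differences against Poisson limits, then test that range against thick films with at least 100 parasites counted where feasible, or calibrated quantitative PCR. Serially diluting a well-counted sample in compatible uninfected blood would establish the analyser's linearity and quantification limit.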